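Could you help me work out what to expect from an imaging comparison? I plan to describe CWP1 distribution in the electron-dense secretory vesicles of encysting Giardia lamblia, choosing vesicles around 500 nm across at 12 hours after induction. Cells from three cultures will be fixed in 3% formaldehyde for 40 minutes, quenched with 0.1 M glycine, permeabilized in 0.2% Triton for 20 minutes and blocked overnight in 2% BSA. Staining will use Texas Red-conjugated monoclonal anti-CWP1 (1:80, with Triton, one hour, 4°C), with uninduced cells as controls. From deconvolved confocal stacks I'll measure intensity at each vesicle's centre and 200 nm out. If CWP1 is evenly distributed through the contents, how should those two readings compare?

The main thing to weigh is whether your preparation could turn evenly distributed protein into a stained rim. Formaldehyde crosslinks the concentrated cargo as well as holding it in place, and an hour at 4°C slows antibody entry, so abundant outer epitopes could capture antibody before it reaches the middle. However, 40 minutes without glutaraldehyde is fairly mild fixation. Glycine quenches residual aldehyde, Triton strips the vesicle membrane and remains present during staining, and the overnight BSA soak adds no crosslinks. Your direct conjugate also needs no secondary antibody to follow it in.

The distance is only 250 nm. As a rough estimate, an IgG slowed ten-thousandfold from free diffusion would still cover it within a minute. Binding slows the advancing front further, but the bath keeps supplying antibody. A dark centre would require near exclusion or a real antibody shortage, and electron density alone establishes neither.

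Triton could also extract poorly fixed protein, and crowded Texas Red could quench itself. Extraction should, if anything, deplete the edge first, while quenching in uniform contents would dim the whole vesicle. Neither is likely to hollow out the centre.

Geometry has the more predictable effect. A line through the centre crosses 500 nm of contents, whereas one 200 nm out crosses only 300 nm. Confocal axial resolution is comparable to the whole vesicle, even after deconvolution, and the outer point lies just 50 nm from the edge, so it also samples unstained surroundings.

If CWP1 is evenly distributed, you should see filled spots that are brightest centrally, with the 200 nm reading roughly half to three-quarters of the central one, and essentially blank uninduced cells. A reproducibly darker centre, also visible before deconvolution, would argue for peripheral CWP1. Staining another cargo in that core under the same conditions would confirm that it is accessible.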